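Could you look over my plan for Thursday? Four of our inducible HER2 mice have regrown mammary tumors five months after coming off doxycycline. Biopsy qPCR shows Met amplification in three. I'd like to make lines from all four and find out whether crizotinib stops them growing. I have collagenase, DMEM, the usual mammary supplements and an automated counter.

The standard route is to derive and test in serum, EGF and insulin, but that can leave amplified cells short of Met's ligand, HGF. If they barely divide, crizotinib will look ineffective. Get recombinant HGF before Thursday.

1. Plate in doxycycline-free DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF, 5 µg/mL insulin and, crucially, 250 ng/mL HGF.

2. Keep a smaller dish of each without HGF. Support for this requirement is slim and other labs' experience is mixed, so check yours.

3. Repeat the qPCR at early passages. Falling copy number suggests overgrowth or amplicon loss.

4. Freeze stocks, then find the lowest HGF dose that maintains growth and amplification.

5. Give all four lines vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib for three days. Compare log2(final count/starting count) at equal HGF, and blot for phospho-Met.

Ligand-dependent lines should gain growth with HGF and lose that gain with drug. Your fourth line, if Met-independent, should grow similarly throughout. Call nothing resistant unless its matched control grew.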